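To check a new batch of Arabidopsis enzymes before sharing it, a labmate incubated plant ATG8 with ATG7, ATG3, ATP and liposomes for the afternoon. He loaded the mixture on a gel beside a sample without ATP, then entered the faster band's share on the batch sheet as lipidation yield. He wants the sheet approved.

The mixture reached the gel unseparated, with ATG7 and ATP present. These can generate soluble AMPylated protein, which for LC3B can co-migrate with the lipidated form. Plant ATG8 needs its own check, and omitting ATP removes both species.

Before approval, he should rerun the reaction alongside one lacking ATG3, pellet the intact liposomes (about 180,000 × g, 30 minutes), and load equal proportions of pellet and supernatant. Yield is the fast pellet band divided by all ATG8 in both fractions. A fast soluble band without ATG3 signals the intermediate.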